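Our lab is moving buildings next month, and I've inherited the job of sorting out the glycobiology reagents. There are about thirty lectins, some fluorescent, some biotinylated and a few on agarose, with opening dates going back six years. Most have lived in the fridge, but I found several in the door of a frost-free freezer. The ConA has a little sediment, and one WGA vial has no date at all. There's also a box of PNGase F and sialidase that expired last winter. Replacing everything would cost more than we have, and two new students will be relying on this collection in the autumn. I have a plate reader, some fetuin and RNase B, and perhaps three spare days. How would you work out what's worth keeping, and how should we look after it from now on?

You can probably keep most of it, since refrigerated lectins and glycosidases often outlast their dates. Spend the first morning making an inventory and prioritising what the students will need. Discard anything mouldy, dried out or persistently cloudy, plus any agarose that froze. The freezer-door vials are the main suspects, while the undated WGA just needs testing. ConA often throws a little sediment, so spin it at 10,000 g for five minutes and test the supernatant.

Check the enzymes that afternoon. PNGase F should shift denatured RNase B down by roughly 1 to 2 kDa on a 15% gel. Digest some fetuin with sialidase, then coat plates overnight with fetuin, digested fetuin and RNase B at 5 µg/mL. A gain in PNA binding will show that the sialidase works.

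On day two, block with carbohydrate-free blocker and test the lectins at 0.5, 2 and 10 µg/mL in TBS with 1 mM calcium and 0.1 mM manganese. Use fetuin for SNA, WGA and jacalin, digested fetuin for PNA, ECL and RCA-I, and RNase B for ConA and GNA. Detect biotin with streptavidin-HRP and read fluorescent conjugates in black plates. Keep those giving dose-dependent binding, around five times background, that falls with competing sugar or glycan removal. Your proteins won't fairly test lectins such as UEA-I, DBA or VVA, so borrow mucin or known positive cells for those.

Use day three for repeats and the resins, checking that a little of each binds a suitable glycoprotein and releases it with sugar. Replace only the failures that someone needs.

From now on, keep liquid conjugates and resins dark at 4°C, store enzymes as labelled, and put frozen aliquots in a manual-defrost freezer. Label each vial with its test date and working concentration, and retest yearly. Move everything cold without freezing the resins, and show your safety officer the inventory first, as old collections sometimes contain ricin (RCA-II or RCA60).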